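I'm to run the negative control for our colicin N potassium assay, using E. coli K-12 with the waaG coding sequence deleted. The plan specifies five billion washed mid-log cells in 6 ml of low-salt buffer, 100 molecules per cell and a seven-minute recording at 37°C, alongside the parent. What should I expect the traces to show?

The obvious worry is that salt will prevent binding and flatten every trace, but this buffer is low in salt.

More interesting is that I'm calling a mutant a zero, when a small surviving activity can support a large effect. The classic fly Draper "null" leaves some receptor protein and prunes neurons mostly normally. Similarly, ΔgalU gives almost full efflux, probably because some sugar precursor still reaches its lipopolysaccharide.

That needs a working enzyme to attach the sugar, and WaaG is that enzyme. Unlike a supply deletion, mine prevents attachment, and ΔwaaG is known not to respond at this dose and duration. Its partial sensitivity in growth assays doesn't change that. I'll run as planned, expecting efflux from the parent and a mutant trace matching untreated drift.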